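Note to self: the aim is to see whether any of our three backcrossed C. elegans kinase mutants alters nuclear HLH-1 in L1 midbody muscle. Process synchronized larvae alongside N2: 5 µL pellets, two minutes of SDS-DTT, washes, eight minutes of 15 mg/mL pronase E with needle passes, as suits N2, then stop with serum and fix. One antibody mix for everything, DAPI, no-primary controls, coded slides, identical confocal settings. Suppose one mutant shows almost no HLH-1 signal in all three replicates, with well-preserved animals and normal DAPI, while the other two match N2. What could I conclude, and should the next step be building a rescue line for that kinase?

Almost no signal in one mutant, three times over, is what loss of nuclear HLH-1 would look like. A bad antibody mix or different imaging would not explain it, since the reagents and settings are shared and the other strains stain. Coded slides limit scoring bias, and backcrossing makes an unlinked mutation less likely.

The same picture would appear, however, if antibody never reached that mutant's muscle nuclei. Access depends on SDS-DTT and pronase breaching the cuticle, with exposures chosen for N2. A kinase mutation that changes cuticle composition or cross-linking could leave larvae resistant to that brief treatment, and it would do so in every replicate. Good preservation offers no reassurance, because underdigested animals would look especially well preserved. Normal DAPI does not help either, since a small dye enters where an antibody cannot. No-primary controls measure background, and the two mutants that match N2 show only that their own cuticles were opened. The opposite failure, excessive digestion destroying the antigen before fixation, is less likely given the intact morphology.

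A rescue line would not separate these readings. Restoring the kinase would restore HLH-1 if it regulates HLH-1, but it would also restore staining if it merely returns the cuticle to normal. Weeks of work could thus appear to confirm an artifact.

What is missing is evidence that antibodies reach the very nuclei being scored. Co-stain the mutant and N2 with an antibody against an unrelated nuclear antigen, such as a core histone, raised in a different host and of the same immunoglobulin class. If midbody muscle nuclei stain comparably for histone but still lack HLH-1, the reduction is credible and rescue becomes worthwhile. If histone staining also fails, the HLH-1 result is uninterpretable, and both strains should be permeabilized another way, such as freeze-cracking, until the control works.

For now, the supportable conclusion would be only that this mutant stains poorly for HLH-1 under a preparation suited to N2. Run the co-stain next and hold the rescue line until it passes.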